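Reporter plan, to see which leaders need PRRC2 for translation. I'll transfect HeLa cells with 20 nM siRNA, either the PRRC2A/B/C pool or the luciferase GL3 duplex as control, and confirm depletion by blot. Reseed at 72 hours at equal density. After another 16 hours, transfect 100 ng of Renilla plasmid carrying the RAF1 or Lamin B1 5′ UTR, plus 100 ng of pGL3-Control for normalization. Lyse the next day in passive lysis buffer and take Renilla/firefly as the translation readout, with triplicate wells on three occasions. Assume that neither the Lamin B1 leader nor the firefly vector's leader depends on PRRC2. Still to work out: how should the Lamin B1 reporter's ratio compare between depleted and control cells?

Let's follow the numerator and denominator separately. On top, we have Renilla behind a leader that doesn't need PRRC2. Depletion could alter its mRNA abundance, but shared effects should largely cancel in the ratio, and we have no particular reason to expect a large selective change.

Underneath, we have firefly from pGL3-Control, whose coding sequence is exactly what the GL3 siRNA targets. Our control cells therefore carry an siRNA against the normalizer, while our depleted cells don't. Could it have worn off? We add plasmid at 88 hours and lyse at about 112. Division will have diluted the duplex, but potent silencing in HeLa commonly lasts that long, and we're relying on the same persistence for PRRC2. Even 50% residual silencing would double the control ratio, and a severalfold effect is plausible. Renilla is unrelated in sequence and escapes.

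So we should expect the Lamin B1 ratio to be lower in depleted cells than in controls, probably severalfold, falsely suggesting PRRC2 dependence. The raw readings should show low firefly in the controls with broadly similar Renilla. RAF1 will carry the same distortion. We should switch to a nontargeting siRNA that matches neither luciferase, after which the Lamin B1 ratio should be about equal in both conditions.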